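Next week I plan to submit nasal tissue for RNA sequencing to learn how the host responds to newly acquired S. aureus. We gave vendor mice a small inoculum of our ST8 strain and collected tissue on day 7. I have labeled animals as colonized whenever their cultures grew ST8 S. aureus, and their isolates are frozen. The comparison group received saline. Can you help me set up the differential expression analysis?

Verify the labels before building the comparison. Vendor mice can harbor resident ST8 that may block your strain, so your colonized group could include longstanding carriers that acquired nothing.

Compare spa sequences from several colonies per animal with your stock. Mismatches indicate another strain. Since baseline carriage is unknown, confirm matches by whole-genome comparison. Then contrast mice yielding only confirmed inoculum with culture-negative saline controls, accounting for cage and shipment, and analyze resident carriers separately. If too few remain, repeat the experiment, screening each shipment by nasal and fecal culture before inoculation.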